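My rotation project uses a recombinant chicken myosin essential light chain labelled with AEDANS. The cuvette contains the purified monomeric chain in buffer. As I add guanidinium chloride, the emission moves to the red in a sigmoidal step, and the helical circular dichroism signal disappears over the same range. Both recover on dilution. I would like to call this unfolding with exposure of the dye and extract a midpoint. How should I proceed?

Your interpretation is sound. Shift direction becomes misleading when a labelled light chain starts out bound to heavy chain, because release changes the dye's surroundings and can even make it bluer. Your chain is a free monomer from the outset, so release contributes nothing.

Plot intensity at a fixed wavelength against denaturant concentration and fit a two-state unfolding curve with sloping baselines. Check that the circular dichroism data give a similar midpoint. You can then report unfolding accompanied by greater exposure of the dye to water.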